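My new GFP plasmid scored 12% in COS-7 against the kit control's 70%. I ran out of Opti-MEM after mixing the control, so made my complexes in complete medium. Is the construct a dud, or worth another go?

It's worth another go. Serum can interfere with complex formation for many lipid reagents, so the complete medium is the likeliest explanation.

Repeat with both plasmids complexed in Opti-MEM or plain DMEM without serum or antibiotics. For a 24-well plate, start with 500 ng DNA per well, the kit's recommended reagent ratio and incubation, and cells at 70 to 90% confluence. The finished complexes can usually go onto cells in complete medium.

If yours still lags at 24 to 48 hours, check its concentration and integrity on a gel and try an endotoxin-free prep. Compare brightness too, since a larger plasmid, weaker promoter or GFP fusion can score below the kit control and still be perfectly usable. Even a slightly different GFP can leave more cells too dim to count, so if you need to rank the vectors, put the identical reporter in both.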